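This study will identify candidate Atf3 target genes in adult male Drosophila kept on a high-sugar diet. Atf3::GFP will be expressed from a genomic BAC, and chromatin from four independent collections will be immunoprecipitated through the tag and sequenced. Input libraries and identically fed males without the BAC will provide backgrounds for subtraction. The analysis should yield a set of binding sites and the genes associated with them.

Calls inside the BAC's source interval will be withheld from gene assignment by default. Roughly one call in four is expected there despite both background subtractions, and accepting them would make genes near Atf3 appear to be targets without adequate evidence.

The interval will span the clone's complete coordinates. Its peak count will be documented against equally long neighboring windows and against N × L/G, where N denotes all peaks, L the clone length and G the mappable genome size.

A withheld peak will be eligible for reinstatement if it contains the Atf3 motif, as derived from peaks outside the interval. To judge that support, we will measure motif frequency in random interval windows of peak size. Sites essential to our conclusions, whether reinstated or withheld, will be tested by ChIP-qPCR in males on the same diet with no transgene, using a native antibody or endogenous tag.

Outside peaks sharing no sequence with the construct will receive standard processing. We will assign genes to these and the reinstated peaks, and tabulate the decision for every interval call.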